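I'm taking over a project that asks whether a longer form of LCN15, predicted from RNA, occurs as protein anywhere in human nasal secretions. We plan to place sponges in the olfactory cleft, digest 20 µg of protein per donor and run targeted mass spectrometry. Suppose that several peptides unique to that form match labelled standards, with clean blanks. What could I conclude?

We would be collecting beside a small, secluded source and analysing a fixed amount of protein. In that arrangement, material from the surroundings can crowd out the target. Cleft sponges give far less LCN15 per unit protein than head-down lavage, probably because they take in so much respiratory mucus, and ours may well do the same.

That would matter for a negative result, an abundance estimate or a claim about the tissue of origin. But I am supposing a positive identification, and the question is only whether the form occurs in nasal secretions. Respiratory mucus is a nasal secretion too, so no degree of mixing could overturn the answer.

I could conclude that the longer form is present in those donors' nasal fluid. I'll keep the sponges, run the digests as planned, and report the finding in those words.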